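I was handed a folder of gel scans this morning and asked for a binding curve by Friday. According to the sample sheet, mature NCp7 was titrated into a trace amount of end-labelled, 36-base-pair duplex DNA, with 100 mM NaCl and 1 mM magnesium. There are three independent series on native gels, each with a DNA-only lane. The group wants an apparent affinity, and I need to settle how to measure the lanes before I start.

I should score the retarded material as bound and fit the curve in the normal way. NCp7 with magnesium did make me pause, because near saturation it can collapse long, dilute single-stranded circles into complexes that migrate faster than the unbound DNA. An analysis limited to upward shifts would leave those out. But that takes a large, flexible coil, and my probe is a 36-base-pair duplex. It is essentially a short rod, which protein should simply make heavier and less negatively charged.

I'll set the free-probe box from the DNA-only lane, put a second box over the shifted region, and subtract background from both. The bound fraction is shifted/(shifted + free). I'll flag any lanes with heavy well signal, since aggregation would distort the fit.

Provided the probe is well below the midpoint concentration, I can approximate free protein by total protein, P, and try f = P/(K + P). I'll fit each series separately, inspect the residuals and report the mean K with its spread. I'll label it apparent, as several proteins may share one duplex.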